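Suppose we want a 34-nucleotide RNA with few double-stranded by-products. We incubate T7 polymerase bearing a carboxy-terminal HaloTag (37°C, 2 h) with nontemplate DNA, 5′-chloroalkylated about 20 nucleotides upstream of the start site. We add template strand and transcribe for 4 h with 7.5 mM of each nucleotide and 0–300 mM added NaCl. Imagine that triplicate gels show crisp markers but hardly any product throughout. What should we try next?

We should move the HaloTag to the amino terminus of the polymerase and repeat the experiment. The enzyme's own carboxy terminus, ending in Phe882 and Ala883, is tucked in beside the active site, where it helps to bind the incoming nucleotide. Extending it generally cripples the enzyme, whereas the exposed amino terminus tolerates fusions well.

The gels fit this explanation. Crisp markers suggest that electrophoresis and detection worked, and failure even without added NaCl argues against salt inhibition. We might wonder whether the tether itself blocks promoter binding or escape, but it sits just upstream of the promoter, which extends to about −17, and a flexible linker should leave room for a transcript this short. Longer incubations or further salt titrations are unlikely to help.

Alongside the new construct, we should run the old fusion and untagged polymerase on unmodified duplex DNA without added salt. If only the untagged enzyme works, the fusion protein is at fault regardless of tethering. Once we have product, we can raise the salt to suppress the RNA rebinding that generates double-stranded by-products.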